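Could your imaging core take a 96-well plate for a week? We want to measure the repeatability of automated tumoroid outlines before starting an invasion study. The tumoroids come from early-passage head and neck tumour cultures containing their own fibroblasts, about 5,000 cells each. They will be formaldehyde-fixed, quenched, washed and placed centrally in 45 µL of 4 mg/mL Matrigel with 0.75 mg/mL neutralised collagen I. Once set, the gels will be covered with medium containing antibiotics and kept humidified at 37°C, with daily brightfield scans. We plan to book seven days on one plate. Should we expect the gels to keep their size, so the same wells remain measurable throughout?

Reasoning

What would make these gels shrink? The obvious candidate is the fibroblasts. Living tumour fibroblasts can pull on collagen and draw a soft gel away from the well wall. That could shift a tumoroid or spoil its outline within a week. But are these cells alive? No, they are fixed before embedding. They cannot generate traction, divide or secrete proteases, so that concern falls away.

Could leftover formaldehyde alter the matrix? The tumoroids are quenched and washed, and each is tiny relative to 45 µL of gel. I expect negligible carryover.

Will the gel change without cells acting on it? The mixture is soft, but Matrigel and neutralised collagen both stay set at 37°C. The collagen adds a fibrous network that supports the gel. There may be slight settling or swelling when the medium goes on, though I would not expect progressive contraction. Brief daily scans are unlikely to cool it enough to matter.

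Does the last day differ from the first in any other way? Some medium will evaporate, mostly at the plate edges. The gels are submerged and humidified, however, so drying is unlikely over seven days. Antibiotics make bacterial clouding a small risk.

Is a fixed specimen a fair reference here? For repeatability it is, because the object should stay the same while imaging and outlining are repeated. It won't show how living tumoroids deform the gel or how well invasive strands are traced. Those questions belong to the later study and don't undermine this one.

Yes, I expect the gels to keep their size and the same wells to remain measurable, and I am fairly confident of that. Go ahead with the seven-day booking on one plate as planned.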